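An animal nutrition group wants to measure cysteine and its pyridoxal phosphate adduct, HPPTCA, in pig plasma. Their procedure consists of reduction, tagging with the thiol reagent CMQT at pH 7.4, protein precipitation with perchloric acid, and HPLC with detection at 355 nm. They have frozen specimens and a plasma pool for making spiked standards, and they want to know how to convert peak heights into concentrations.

Start from what produces the peak, which is labelled HPPTCA. Cysteine takes up CMQT within minutes, whereas HPPTCA reacts with the surplus reagent only once acid is present, probably through ring opening.

Let f(t) be the fraction of the final signal reached at time t after acidification. For concentration C and response factor k, the height is H = k × C × f(t). Standards injected at time s, with the pool's own signal subtracted, give a slope of k × f(s). Dividing height by slope gives:

Reported concentration = C × f(t) / f(s).

Thus early specimens read low, and early standards inflate later specimens. Injecting everything quickly leaves f small and changing. Cysteine cannot reveal the error, because its peak is already nearly constant.

At room temperature, f approaches one in about five hours and stays there for at least two days. So hold all acidified tubes for five hours, unchilled and with their surplus CMQT, then spin, inject and divide height by slope. Because this timing rests on one laboratory's work, confirm it in pig plasma with hourly injections and another the following day.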